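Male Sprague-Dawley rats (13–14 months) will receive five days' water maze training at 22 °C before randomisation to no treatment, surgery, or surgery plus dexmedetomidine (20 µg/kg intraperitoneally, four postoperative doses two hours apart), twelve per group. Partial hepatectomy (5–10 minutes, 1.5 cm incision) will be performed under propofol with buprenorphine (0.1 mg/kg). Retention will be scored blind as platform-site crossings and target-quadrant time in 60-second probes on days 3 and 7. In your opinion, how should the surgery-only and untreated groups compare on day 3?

Let's follow the memory from training to score. Five days of training lay down the platform location, and we randomise afterwards, so both groups should start with similar memories. Partial hepatectomy then produces systemic inflammation, which can disturb hippocampal function and retrieval for several days. Middle-aged rats are reasonably susceptible, and day 3 falls within that window. It is also the first postoperative probe, so the unrewarded swim that could affect day 7 hasn't happened yet.

Next, the memory has to become swimming, and we could lose signal there if soreness or sedation slows the rats. Propofol wears off quickly, and a perioperative buprenorphine dose acts for hours, so little effect should remain at 72 hours. Neither of these groups receives dexmedetomidine. After a brief operation through a 1.5 cm incision, we'd expect rats to manage a one-minute swim at close to normal speed.

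Then the path becomes two numbers. Crossings depend on distance covered, so losing a third of them through slowness alone would need roughly a one-third fall in speed, which is unlikely by then. Quadrant time is much less sensitive, because a slower rat that remembers still concentrates its search in the right place. We can confirm speed from the same recordings, but motor impairment is unlikely to drive the comparison.

Finally, we attach a label to the difference. Untreated rats receive neither drugs nor an operation, so we are measuring the effect of the whole surgical episode, which is appropriate for this question.

We should expect the surgery-only group to make fewer platform-site crossings and spend less time in the target quadrant on day 3. Untreated rats should stay clearly above the 15-second chance level, with operated rats falling towards it. With similar swim speeds, we can reasonably read that as an early postoperative impairment of spatial memory.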